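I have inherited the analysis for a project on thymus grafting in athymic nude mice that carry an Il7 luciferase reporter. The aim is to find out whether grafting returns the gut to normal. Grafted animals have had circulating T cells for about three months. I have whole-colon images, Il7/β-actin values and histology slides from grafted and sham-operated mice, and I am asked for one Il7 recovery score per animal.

Ordinarily I would average the two fold changes, but that could erase two real, opposing effects. Returning T cells consume IL-7, which can shrink overgrown epithelium and apparently loosens receptor-driven repression of Il7. Light then falls with cell number, while Il7/β-actin largely cancels the lost cells and can rise.

I will report number and expression separately. I will estimate producers histologically, divide relative light by relative producer number, and see whether that tracks qPCR. Reports conflict, and the reasoning comes from Rag-deficient mice, so I must check that our shams have hyperplasia.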